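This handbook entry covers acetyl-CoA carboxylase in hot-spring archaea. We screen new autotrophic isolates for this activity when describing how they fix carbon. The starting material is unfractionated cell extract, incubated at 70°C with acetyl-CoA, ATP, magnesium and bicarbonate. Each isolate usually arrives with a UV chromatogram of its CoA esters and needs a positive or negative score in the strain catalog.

These chromatograms arise from two competing processes, the formation of malonyl-CoA and its loss. Hydrolysis in hot extract can erase the peak without any further metabolism, so seek free malonate before scoring a negative.

1. Run the reaction with 40 mM NaH¹³CO₃, sampling at 0, 5 and 10 minutes. The label identifies newly fixed carbon.
2. Omit ATP and acetyl-CoA in separate tubes, because true activity requires both.
3. Dry stopped samples under nitrogen. Keep them away from hot acid, which can drive off the labeled carboxyl group.
4. Heat for 30 minutes at 70°C in equal volumes of MTBSTFA and anhydrous acetonitrile to make the acid volatile.
5. Record malonate's calculated GC-MS ions, m/z 275 and 276. Subtract natural M+1 using an unlabeled standard, since it mimics incorporation.
6. Score rising, substrate-dependent label as positive. Assign no rate, because recovery is uncalibrated.

This procedure is adapted from limited experience with methylmalonate, so check it by adding malonyl-CoA to extract at 70°C. If the ester persists, UV detection suffices. If it vanishes without giving malonate, trace downstream products.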